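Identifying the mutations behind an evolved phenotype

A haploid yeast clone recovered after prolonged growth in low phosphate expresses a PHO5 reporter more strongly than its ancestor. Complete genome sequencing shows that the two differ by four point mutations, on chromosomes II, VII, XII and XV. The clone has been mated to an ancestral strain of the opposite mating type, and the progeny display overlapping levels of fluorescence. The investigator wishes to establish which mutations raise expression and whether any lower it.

Most investigators would sort these progeny directly, and that choice is correct. Collect both 5% tails of size-corrected fluorescence, sequence them, and compare each mutation's frequency in replicate. Enrichment among bright cells indicates increased expression, and depletion indicates the reverse.

Preliminary unselected intercrossing takes priority over repeated sorting when linked alleles counteract each other, as can happen between divergent strains. Its record across laboratories is uneven, so check it against a one-meiosis map when using it. These four mutations occupy separate chromosomes and already segregate independently, so additional meioses would uncover nothing.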